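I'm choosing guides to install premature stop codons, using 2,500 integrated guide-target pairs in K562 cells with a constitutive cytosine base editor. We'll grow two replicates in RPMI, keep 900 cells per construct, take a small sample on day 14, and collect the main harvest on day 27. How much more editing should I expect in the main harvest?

That depends on who populates the flask by then, because you are expanding cells that continuously run a process they may be better off without. Whenever a load varies among dividing cells, the lightly loaded lineages gain, and the treatment appears to fade. Something similar may explain why repressing a bacterial feeding gene from inoculation can slow growth less than repressing it later: poorly repressed cells possibly get time to dominate.

For you, the winners would be cells with little editor activity. Their untouched targets would dilute the edited ones, and you could reject useful guides. Keeping 900 cells per construct limits chance fluctuations but cannot stop selection.

So be prepared for less editing on day 27, with poorer agreement between replicates. That decline can begin around three weeks in this system, though toxicity is only a plausible explanation and you must measure its size yourself.

Move your main harvests to days 10, 14 and 17, with checks on days 3, 6, 21 and 27. Keep guides with at least 100 reads in every sample compared. Once you have confirmed which consecutive days give high, concordant editing, divide their summed edited reads by their summed total reads, separately for each replicate.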